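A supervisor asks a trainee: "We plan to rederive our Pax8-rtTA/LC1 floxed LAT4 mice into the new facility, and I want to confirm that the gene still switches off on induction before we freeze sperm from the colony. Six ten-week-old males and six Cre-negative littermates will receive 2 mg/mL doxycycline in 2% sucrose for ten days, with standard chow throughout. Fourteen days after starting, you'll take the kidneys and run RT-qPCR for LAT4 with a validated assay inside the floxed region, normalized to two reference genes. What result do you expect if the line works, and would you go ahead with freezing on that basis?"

We are measuring whole kidney, so we will see a large drop only if the cells that express Cre also make most of the LAT4 message. Pax8-rtTA drives LC1 Cre broadly along the renal tubule, and renal LAT4 is mainly tubular, including, as I recall, the proximal tubule, thick ascending limb and distal convoluted tubule. Those distributions match well. Glomerular, vascular and immune cells, along with any tubular cells that escape recombination, may leave a residual signal, so we should not demand zero.

Next we need enough drug and enough time. Doxycycline at 2 mg/mL in sweetened water for ten days is a usual regimen for this system, and standard chow does not interfere with it. Recombination begins within days and is permanent, so the four days off drug allow existing message to decay without letting the gene recover. The controls drink the same solution, which accounts for effects of doxycycline or sucrose on expression.

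We could be misled if the deleted allele made a stable shortened transcript, but our assay lies inside the floxed region and cannot detect one. Two reference genes guard against a normalization artefact, and six animals per group should readily resolve a severalfold fall.

We have no untreated Cre-positive group, so we cannot measure how much recombination preceded induction. That would matter in a study of the timing of onset. Here we are checking that an established line still delivers a knockout after treatment, and the failure we care about, a lost or silenced transgene, would show plainly as retained message.

If the line works, we expect LAT4 mRNA to fall sharply, at a rough estimate to 5–25% of the littermate level. With a consistent drop of that kind, we run little risk of banking a nonfunctional line, and we go ahead with freezing from genotyped males as usual.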